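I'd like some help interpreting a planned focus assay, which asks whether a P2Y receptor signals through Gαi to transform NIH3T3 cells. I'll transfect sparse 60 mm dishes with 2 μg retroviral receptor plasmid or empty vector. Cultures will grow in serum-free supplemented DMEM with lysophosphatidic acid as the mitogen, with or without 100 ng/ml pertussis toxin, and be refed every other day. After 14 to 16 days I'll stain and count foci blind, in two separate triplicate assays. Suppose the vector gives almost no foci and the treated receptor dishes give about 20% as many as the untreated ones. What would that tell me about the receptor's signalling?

Pertussis toxin ADP-ribosylates Gi/o proteins and uncouples them from all their receptors. That includes the endogenous lysophosphatidic acid receptors, whose mitogenic signal in fibroblasts runs largely through Gi. Your cells start sparse and need many divisions to form foci, so the toxin will suppress the growth stimulus for the whole dish.

An 80% drop in foci therefore would not show that the P2Y receptor signals through Gαi. A receptor transforming entirely through Gq or G12/13 could give the same result because the cultures grew poorly. The vector dishes cannot separate these explanations, since they have almost no foci to lose. You could conclude only that the receptor promotes foci and that something in the process needs Gi/o.

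Replace lysophosphatidic acid with a mitogen that largely bypasses Gi, such as PDGF or FGF, and confirm that vector cells reach confluence equally with and without toxin. Include a Gi-independent transforming control, such as activated Raf. If the toxin then removes receptor foci while sparing Raf foci and normal growth, you have good evidence for Gi/o involvement.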